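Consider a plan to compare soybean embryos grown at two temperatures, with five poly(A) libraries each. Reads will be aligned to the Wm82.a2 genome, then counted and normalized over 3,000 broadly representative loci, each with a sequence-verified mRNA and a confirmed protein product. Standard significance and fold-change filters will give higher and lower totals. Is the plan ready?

Model answer: Tallies can mislead when many rows measure the same contaminant. In the complete Wm82.a2 annotation, dozens of ribosomal DNA segments appear as genes, and a difference in rRNA content, possibly from extraction, can carry them through the filters as a block.

For this to occur, those segments must be rows in the count table. Here every row is an established protein-coding gene. Residual rRNA reads will align to their own genomic regions and enter neither the counts nor the normalization. The plan is ready, and the totals can be reported as usual for the loci tested.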